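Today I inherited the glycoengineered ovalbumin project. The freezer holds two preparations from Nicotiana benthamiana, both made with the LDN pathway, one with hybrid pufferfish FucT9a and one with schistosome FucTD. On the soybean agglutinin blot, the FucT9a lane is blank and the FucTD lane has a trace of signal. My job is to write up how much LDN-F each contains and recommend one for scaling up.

Ordinarily I would pick the blanker lane, but that counts antennae lacking GalNAc as successes. FucT9a tends to make considerable fucosylated terminal GlcNAc and only modest LDN-F, whereas FucTD makes mostly LDN-F. My ranking could be backwards. The evidence is narrow, so I need to check our carrier.

I will free the glycans with PNGase A and collect mass spectra before and after adding β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together. Both fucosylated antennae will remain, with the GalNAc-free one 203 Da lower. I will divide each by total glycan intensity after digestion and recommend the preparation richer in LDN-F.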